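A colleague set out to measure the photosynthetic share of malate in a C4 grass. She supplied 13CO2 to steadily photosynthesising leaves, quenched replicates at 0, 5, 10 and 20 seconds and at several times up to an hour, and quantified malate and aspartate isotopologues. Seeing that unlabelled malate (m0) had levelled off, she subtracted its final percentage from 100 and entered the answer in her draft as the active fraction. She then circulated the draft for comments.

The draft's figure should be described as an upper bound. Besides the C4 cycle pool, which labels within seconds, it probably includes other malate that takes minutes. A clean plateau cannot distinguish them.

She already has the data for a more specific estimate. Nearly all aspartate is photosynthetic, and it shares malate's precursor, so it can mark the progress of fast labelling. She should first verify that its m0 falls towards zero in a single phase, usually to under 10–20% by two minutes.

The essential change is to regress malate m0 on aspartate m0, both in percent, using each sample from 0–20 seconds as a separate point. Later samples must stay out, and the residuals should show no curvature. The intercept, a, estimates the malate that would remain unlabelled with aspartate fully labelled. She should report 100 − a as the active percentage, along with its confidence interval.

Given total malate T, the active amount is T × (100 − a)/100. She can then remove T × a/100 from each m0 amount and recompute the percentages, leaving the labelled amounts, m1–m4, untouched.

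Corrected m0 ought to approach zero at around two minutes, with singly labelled malate (m1) peaking near 75–90%. Negative m0 afterwards is expected and should not be read as photosynthetic kinetics. Nor is an early match to aspartate validation, since the calculation forces it. To test label delivery alone, she should check that the summed 0–5 second slopes of absolute malate and aspartate m1 reach or exceed net assimilation.

Slower turnover of active malate would bias her estimate downwards, while inactive aspartate would bias it upwards. The underlying pools have not been independently verified, and findings elsewhere conflict. She should therefore show both estimates, as her figure could halve or scarcely move, and refit for any new species or condition.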